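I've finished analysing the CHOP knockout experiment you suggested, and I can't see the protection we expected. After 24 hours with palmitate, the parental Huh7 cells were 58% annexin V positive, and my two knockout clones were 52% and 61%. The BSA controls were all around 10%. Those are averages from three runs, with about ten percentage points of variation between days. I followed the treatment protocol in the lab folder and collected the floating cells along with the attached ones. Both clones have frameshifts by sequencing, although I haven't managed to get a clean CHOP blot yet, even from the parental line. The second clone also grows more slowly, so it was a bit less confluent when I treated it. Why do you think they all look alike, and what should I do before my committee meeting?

Most likely CHOP isn't required for death under these conditions, so the protection I expected may not exist. Palmitate can also kill through JNK and mitochondrial pathways. However, your variation could hide modest protection, and frameshifts don't guarantee protein loss.

Before committee, prioritise the blot. Treat all three lines with 1 µM thapsigargin for 6 to 8 hours, alongside palmitate. No parental band with thapsigargin suggests a detection problem, so change antibody. A band with thapsigargin alone suggests palmitate barely induces CHOP, while one in the clones questions the knockout.

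If time allows, try half the palmitate dose at 16 and 24 hours, with confluence matched. Show each clone against its same-day parental control, and report no detectable protection at this dose, with protein validation pending.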